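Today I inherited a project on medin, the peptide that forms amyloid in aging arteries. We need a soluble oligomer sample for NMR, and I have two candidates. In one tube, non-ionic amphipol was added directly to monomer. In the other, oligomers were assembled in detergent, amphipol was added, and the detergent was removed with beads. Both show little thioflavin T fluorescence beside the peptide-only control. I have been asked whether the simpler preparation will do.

What would these readings look like if one tube were full of fibrils? They might look exactly as they do now. For Aβ42, the detergent-first route gives trapped oligomers without visible fibrils, while the direct route can give plenty of fibrils and just a slight rise. Polymer sticking along the fibrils may keep the dye out. That explanation is tentative, and medin could differ, but I cannot choose by fluorescence.

So I will book the electron microscope and negatively stain four samples: both candidates, the fibrillated control at the same age, and amphipol by itself. I will start near 15 μM peptide with 0.75% uranyl formate and search several areas of each grid.

If the direct preparation is crowded with fibrils, it is out. If I see only spheres around 5 nm wide, I still have work to do, because empty amphipol can look like that too. Any fibril-free candidate goes on to size exclusion chromatography and a limited proteolysis fingerprint.

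For now I favor forming the oligomers first, though I won't call either tube protected before seeing it.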